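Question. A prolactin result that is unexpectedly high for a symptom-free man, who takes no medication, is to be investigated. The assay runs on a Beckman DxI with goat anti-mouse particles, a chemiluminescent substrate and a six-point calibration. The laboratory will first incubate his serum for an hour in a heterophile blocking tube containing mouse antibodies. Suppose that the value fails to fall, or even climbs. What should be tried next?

Model answer. A drug-induced elevation is the familiar worry, but he takes no medication.

The weakness of the investigation is that its diagnostic reagent is a potential binding partner for the assay. A test by subtraction works only if the agent doing the subtracting contributes no signal of its own. Mouse blocker might interact with these anti-mouse particles, so failure to fall cannot establish that the prolactin is real. Believing otherwise could lead to needless pituitary imaging.

The precedent is LH on the same analyser. Blocking barely affects most specimens, but a substantial minority leap 2- to 40-fold without doing so on Roche, probably because of that interaction. Evidence for other Beckman hormones is sparse, so for prolactin this remains a possibility to test.

Next, measure untreated serum on a different platform, alongside the customary macroprolactin screen. To interpret any climb, assay treated and untreated portions on both platforms with several interference-free controls. An increase peculiar to Beckman would implicate the tube and should not be reported. If the untreated results disagree beyond normal method bias, ask the manufacturer about blockers for interference against goat antibodies or the enzyme label.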